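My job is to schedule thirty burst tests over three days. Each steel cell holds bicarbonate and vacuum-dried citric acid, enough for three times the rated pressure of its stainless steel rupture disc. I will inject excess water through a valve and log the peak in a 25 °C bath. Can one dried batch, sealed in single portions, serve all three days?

Here a powder dried for storage has to break an immersed barrier. That can lower the burst pressure when gas comes slowly and the barrier weakens during the wait, as probably happens to gelatin capsule outlets once the acid's own water is removed.

But stainless steel keeps its strength in a water bath, so a late burst needs the same pressure as an early one. The injection also supplies all the water the reaction needs, and there is gas to spare.

One batch will do. I'll dry it as usual, seal thirty portions, run ten cells a day and report the mean and spread of the peaks.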